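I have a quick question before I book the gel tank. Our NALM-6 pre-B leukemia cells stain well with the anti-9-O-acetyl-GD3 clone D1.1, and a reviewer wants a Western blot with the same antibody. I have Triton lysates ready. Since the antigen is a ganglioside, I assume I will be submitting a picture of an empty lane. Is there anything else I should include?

Expect numerous bands. D1.1 also recognizes glycoproteins, and their 9-O-acetyl sialic acid can survive blotting. Look near 100 kDa, where the signal is attributed to sialylated nucleolin, and near 75 kDa, though your line may differ. Probe adjacent strips with D1.1, anti-nucleolin, a 9-O-acetyl sialic acid probe and secondary antibody alone. Then blot a nucleolin immunoprecipitate with D1.1, since evidence for that pairing is indirect. Tell the reviewer that your staining may reflect both protein and lipid, and confirm the ganglioside by thin-layer immuno-overlay of an extract never exposed to alkali.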